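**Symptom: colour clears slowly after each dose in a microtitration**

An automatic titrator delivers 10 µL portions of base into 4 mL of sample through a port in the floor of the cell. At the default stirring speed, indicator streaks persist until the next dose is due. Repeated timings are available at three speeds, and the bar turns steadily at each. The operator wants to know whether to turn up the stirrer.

Mixing times in small cells can depend strongly on how far a drop falls. A few centimetres can rival doubled stirring unless circulation is weak, so dripped feeds require height and speed to be tested together. Here the base enters through the floor and never falls, so adjust the stirrer as usual.

Select the lowest speed at which the recorded times sit comfortably inside the dosing interval, allowing for scatter. Confirm that it causes no splashing or bubbles. If none is quick enough, lengthen the pause between doses.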